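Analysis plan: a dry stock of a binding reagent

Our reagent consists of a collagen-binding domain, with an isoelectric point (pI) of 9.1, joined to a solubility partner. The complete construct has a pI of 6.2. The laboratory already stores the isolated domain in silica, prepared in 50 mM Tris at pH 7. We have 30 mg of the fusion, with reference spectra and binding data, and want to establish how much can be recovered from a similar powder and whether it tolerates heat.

The buffer will be chosen from the whole construct's pI. Near-neutral proteins can yield essentially no filterable powder in Tris at pH 7, even when they carry a basic domain, probably because they attract anionic silica poorly. Our lead condition is therefore 50 mM glycine at pH 7.4, which can give almost complete capture. We will omit magnesium, which can increase precipitate while leaving most protein uncaptured.

1. Exchange portions into the glycine buffer without Tris or additives, into standard Tris, and into Tris with 20 mM calcium chloride as the fallback. Monitor the pH, because glycine barely buffers here.
2. Prepare 1 mL of each at 1 mg/mL, with protein-free blanks, and add prehydrolysed tetraethyl orthosilicate at 1:50.
3. After one hour, centrifuge at 14,500 × g, wash with water, and assay both liquids. Capture equals 1 − (protein mass in supernatant and wash)/(input mass).
4. Scale up the condition with the highest capture. Collect on a 0.7 μm glass-fibre filter and assay the filtrate, since small particles can pass through. Wash and dry for 24–48 hours. Expect roughly 2.5–3.5 mg of powder per milligram of protein.
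5. Release each milligram of powder for one hour in 1 mL of equal parts 50 mM Tris at pH 7 and 190 mM sodium fluoride at pH 2.9, using hydrofluoric acid precautions. Exchange the buffer. Budget about 0.27 mg of protein per milligram of powder, and report measured recovery against input.
6. Stress powder and untreated solution at 37 °C for seven days and, separately, at 95 °C for 2.5 hours. Compare with unstressed protein by SDS-PAGE, circular dichroism, light scattering and collagen binding.

The small reactions are mandatory. Support for glycine is limited, its effect has not been separated from that of pH, and some near-neutral proteins do work in Tris.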